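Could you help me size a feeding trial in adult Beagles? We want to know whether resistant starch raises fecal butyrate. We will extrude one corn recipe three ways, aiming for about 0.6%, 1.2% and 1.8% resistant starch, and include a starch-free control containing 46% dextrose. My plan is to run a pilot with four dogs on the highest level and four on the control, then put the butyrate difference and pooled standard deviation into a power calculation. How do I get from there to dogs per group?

First find out whether your dogs stay well on that control. Feed it to a few for up to two weeks, comparing stool scores, fecal dry matter, intake and weight with their values on their usual food. Aim for 3.5–4 on a scale from 1 (liquid) to 5 (hard). Stop if scores are repeatedly below 3 or intake and weight drop.

That much dextrose in a starch-free food gives Beagles diarrhea, and you can expect total short-chain fatty acids around a third of those on corn. The drop may come from diarrhea as sugar pulls water into the gut, or from bacteria losing the corn's fiber and resistant starch. Meanwhile, processing variants of one corn recipe give similar totals, and their fatty acid proportions don't line up with resistant starch content. A trial powered on the gap between sick and healthy dogs risks being far too small. Labs do get differing results, so measure both tolerance and the starch response in your colony.

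Then proceed as follows:

1. Keep the control if it passes. Otherwise, substitute pregelatinized starch for the dextrose and repeat the check, since the swap may not work.
2. Assay resistant starch in the finished foods, and include all three corn diets in the pilot.
3. Estimate the standard deviation of butyrate, s, from tolerated diets only, and choose the smallest difference worth detecting, d.
4. Use about 16 × (s/d)² dogs per group for 80% power at a two-sided 5% level, and more if you adjust for multiple comparisons. Halving d quadruples the number.
5. Record tolerance throughout the main trial, and compare every pair of diets to see whether only the control stands apart.

If any pilot diet causes diarrhea, report that, leave it out of the calculation, and size the trial for the contrast between your lowest and highest corn diets.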